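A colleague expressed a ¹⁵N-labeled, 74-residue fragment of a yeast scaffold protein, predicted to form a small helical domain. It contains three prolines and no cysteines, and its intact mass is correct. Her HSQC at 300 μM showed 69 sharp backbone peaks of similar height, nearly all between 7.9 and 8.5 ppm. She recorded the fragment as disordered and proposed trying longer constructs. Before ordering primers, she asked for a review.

The telling detail is the count of 69 peaks. A chain of 74 residues, less three prolines and the amino terminus, should give 70, so virtually the whole backbone is accounted for.

A crowded spectrum can mislead when a folded domain aggregates. Its rigid core then tumbles too slowly to give visible peaks, leaving mainly tails and loops. That usually produces a large shortfall in the count, and calls for another spectrum at about 20 μM with up to about 10 mM CHAPS. Here there is no missing core to recover. The residues that should form it give sharp, even signals at random-coil positions. Her reading is sound, and she should proceed as planned.

First, she should compare the fragment's ends with a family alignment and a predicted structure of the whole protein. A boundary that cuts through a helix or omits conserved hydrophobic residues can prevent folding.

Second, she should check whether related domains need a metal, another cofactor or a binding partner. If so, she can add it to the present sample and record again. Disulfide scrambling needs no attention because the fragment has no cysteines.

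Third, she should order primers for constructs extended at either end and at both, placing the new boundaries outside predicted secondary structure.

Finally, she should confirm each product's mass and record its HSQC at the same pH and temperature, recalculating the expected count each time. Many peaks spreading well beyond the central band would indicate that a fold has formed, bearing in mind that helical domains often show only modest dispersion. If the longer versions also give complete, sharp, clustered spectra, this region may be naturally disordered on its own.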